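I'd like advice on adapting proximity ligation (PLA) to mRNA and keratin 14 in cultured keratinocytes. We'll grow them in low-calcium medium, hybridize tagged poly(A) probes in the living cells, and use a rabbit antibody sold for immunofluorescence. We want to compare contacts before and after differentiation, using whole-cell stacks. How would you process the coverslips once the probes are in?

Your antibody is qualified for showing where a protein lies, and you need it to support a reaction with a second labeled molecule. Conditions adequate for a picture may be inefficient for that reaction, and the picture gives no warning.

With vimentin, another intermediate filament, 1% paraformaldehyde yields less RNA–protein PLA signal than methanol followed by acetone, even when made in cytoskeletal buffer. Filament staining and probe signal look much the same. Crosslinking is a possible explanation, but an untested one, so for keratin I can offer only a suspicion. If it holds, defaulting to the usual RNA fixative would understate your contacts and could hide a modest change with differentiation.

Because your probes bind before fixation, you can select the fixative for keratin's sake. After 15 minutes' recovery, treat one set with methanol for 10 minutes and acetone for 2, at −20 °C. Give another 1% paraformaldehyde for 10 minutes and 0.2% Triton X-100 for 5. Titrate the antibody for PLA, starting two- to twentyfold more dilute than for staining.

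Measure puncta per probe volume in about 30 cells per fixation, and repeat. Untagged probes should give about 0.2% overlap or less, and a treatment verified to dismantle your keratin network should nearly eliminate the signal. Adopt whichever fixation gives the most specific PLA signal while preserving probe volume and filaments.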